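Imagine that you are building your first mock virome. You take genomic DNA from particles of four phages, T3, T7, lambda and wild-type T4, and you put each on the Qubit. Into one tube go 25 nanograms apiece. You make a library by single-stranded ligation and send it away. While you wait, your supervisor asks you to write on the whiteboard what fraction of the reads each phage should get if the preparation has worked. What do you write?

A Qubit reports fluorescence, and T4 DNA seems to give only about a third as much per nanogram as ordinary DNA. The likely reason is that its cytosines are hydroxymethylated and carry glucose. So when you pipetted 25 nanograms, you probably delivered about 75.

Many of you wanted to write a quarter each. Some of you knew about the modification and guessed that T4 would vanish. That would be a good guess for multiple displacement amplification, but ligation recovers this DNA fairly well, and the extra mass turns into extra reads.

So multiply each Qubit mass by a correction, three for T4 and one for the rest, and divide by the new total. Seventy-five out of 150 gives T4 half the reads. The others get a sixth each.

That three comes from limited evidence, and some library loss may leave T4 below half. To get your own value, measure clean stocks by absorbance too, and divide T4's absorbance-to-Qubit ratio by that of the others. Next time, pool by absorbance and skip the correction.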